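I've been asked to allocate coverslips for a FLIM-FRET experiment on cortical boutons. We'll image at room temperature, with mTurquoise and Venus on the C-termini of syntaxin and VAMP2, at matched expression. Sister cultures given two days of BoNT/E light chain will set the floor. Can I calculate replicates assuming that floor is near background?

I'm expecting a signal to vanish because a function does. That fails if the signal can outlast the function, as damaging edits in essential bacterial genes remain detectable in cells that later disappear.

With N-terminal tags I'd be caught out. Syntaxin and VAMP2 stay about 16% bound in boutons after SNAP-25 cleavage, probably as binary complexes, although shafts go nearly blank.

But that requires a probe that sees association before fusion. Our C-terminal tags report only cis complexes, which fusion leaves behind, and those nearly vanish after two days of block. So I'll do the ordinary power calculation, with a floor near background and our usual variation between cultures, and split the coverslips evenly.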